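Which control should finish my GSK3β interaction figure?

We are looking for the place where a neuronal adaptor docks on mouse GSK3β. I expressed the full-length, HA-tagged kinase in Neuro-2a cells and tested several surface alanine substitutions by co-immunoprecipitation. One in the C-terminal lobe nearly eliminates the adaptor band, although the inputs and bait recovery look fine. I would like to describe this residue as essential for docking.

Test whether adding S9A brings the adaptor back. Phosphorylation at S9 inhibits GSK3β, and your substitution might reduce binding by increasing it, which input controls would miss. Run wild type, S9A and each substitution with and without S9A together. Measure adaptor and phospho-S9 in the precipitates, normalising both to recovered kinase. Judge single mutants against wild type and double mutants against S9A. More phospho-S9 together with rescue means the residue probably influences regulation and is dispensable for docking. If binding stays low in both, a contact is plausible, but check folding.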